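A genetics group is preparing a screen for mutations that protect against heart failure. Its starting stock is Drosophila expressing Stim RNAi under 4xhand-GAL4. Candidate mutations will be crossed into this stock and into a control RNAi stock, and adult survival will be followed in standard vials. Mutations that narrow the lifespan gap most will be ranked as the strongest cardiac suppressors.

The driver is derived from hand, which is expressed in the wing hearts as well as the heart.

**1. How could that distort the ranking?**

Silencing Stim with it damages wings, probably by impairing those accessory pumps, and affected flies may become mired in food. The starting lifespan gap can be inflated around 2.5-fold. A mutation that only improves wings could therefore outrank one that repairs the heart. Control RNAi flies lack the damage and cannot correct for it.

**2. What should the group change?**

It should remove both wings from all flies on the day of emergence, in every knockdown and control background, with uniform handling. For each background, it should subtract the wingless knockdown Kaplan–Meier median from the wingless control median, then rank mutations by how far they reduce that gap across at least three cohorts.

**3. What would make a hit convincing?**

It should also improve survival with tinC-GAL4, which does not harm wings, and improve heart contractility. The proposed wing mechanism is unconfirmed and its impact may vary by background, so the group should compare winged and wingless deficits for each hit.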